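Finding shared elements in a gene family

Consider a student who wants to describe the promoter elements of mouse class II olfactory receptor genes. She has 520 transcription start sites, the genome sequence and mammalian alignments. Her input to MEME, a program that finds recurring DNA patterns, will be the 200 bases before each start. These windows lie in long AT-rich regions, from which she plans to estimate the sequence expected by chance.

Run the search twice, changing only the background, which is the model of chance sequence. Build one as a second-order Markov model from a few kilobases around the starts, and the other from 1-kb promoters throughout the genome. In mouse olfactory receptor promoters, MEME finds the dominant GC-rich motif either way, but the local background makes it miss the real, AT-rich homeodomain motif. The genome-wide background brings out homeodomain-like motifs. The overlooked sites are conserved and enriched up to about twofold.

Before either run, discard near-duplicates and withhold some promoters. Afterward, mask the dominant motif and TATA boxes and search again. Under the local background, masking recovers the homeodomain motif in the program MotifSampler, though not in MEME. Scan directly with binding matrices for known motifs still absent.

A genome-wide background might also reward meaningless AT-rich words. Therefore, repeat that search on a few dinucleotide-preserving shuffles, and set aside any extra motif that scores equally well there. Accept a survivor only when conservation, or enrichment in withheld promoters over their own shuffles, supports it.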